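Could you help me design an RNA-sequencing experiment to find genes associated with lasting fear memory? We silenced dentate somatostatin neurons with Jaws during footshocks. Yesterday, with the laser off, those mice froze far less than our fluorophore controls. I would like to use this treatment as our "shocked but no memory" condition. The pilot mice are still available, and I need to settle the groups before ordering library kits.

Validate the "no memory" label first, since your whole comparison depends on it. These mice may carry fear that surfaces when the neurons are silenced again. If both groups learned, the genes you want could cancel out.

Retest the pilot animals without shocks in a clearly different arena and in their conditioning arena, balancing the order across mice. Somatostatin silencing can recover freezing in a new place, although other interventions may do so only in the original one. Reports conflict, so check what your mice do.

Using the conditioning fibers, wavelength and power, place three minutes of illumination between two unlit periods of two minutes each. Compute illuminated minus initial percent freezing, and confirm that freezing falls afterward. Compare against your fluorophore group and added Jaws mice shocked without light.

If either arena shows a reversible, pairing-dependent increase, relabel the condition "fear stored, poor natural recall" and choose another memory-negative group. Avoid calling that memory contextual, because silencing itself could be the cue. If neither does, and silencing is verified, proceed with "possibly impaired formation or consolidation." Sequence a separate cohort, since testing alters gene expression.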